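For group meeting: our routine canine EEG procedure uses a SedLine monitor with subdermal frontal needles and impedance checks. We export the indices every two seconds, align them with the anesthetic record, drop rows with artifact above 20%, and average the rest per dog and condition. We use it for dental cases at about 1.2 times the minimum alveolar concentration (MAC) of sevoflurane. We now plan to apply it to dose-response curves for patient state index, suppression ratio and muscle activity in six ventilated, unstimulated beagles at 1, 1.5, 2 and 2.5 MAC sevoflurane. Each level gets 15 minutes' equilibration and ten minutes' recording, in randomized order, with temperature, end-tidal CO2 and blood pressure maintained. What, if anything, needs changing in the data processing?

Much of your routine should transfer. Fifteen minutes at a stable end-tidal concentration allows several brain equilibration time constants, randomization spreads out order effects, and you are controlling temperature, CO2 and blood pressure. Averaging per dog and condition also avoids treating two-second rows as independent observations.

The artifact rule needs more thought, because it assumes that discarded rows are unrelated to the response. That is reasonable during dentistry at 1.2 MAC, where handling and instruments create interference. Your beagles will be unstimulated, however, and at 2 to 2.5 MAC you should expect deep suppression interrupted by abrupt bursts. High sevoflurane concentrations can also produce epileptiform spikes and myoclonic twitching. A proprietary detector designed for humans may flag these events, or very flat traces, as artifact, although they are drug effects you want to describe.

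Would losing those rows matter? You have 300 per recording, so random losses would cost little, but selective losses would shift the means. Removing bursts could inflate suppression ratio, removing flat stretches could lower it, and removing twitches would understate muscle activity. Patient state index would be averaged over the same unrepresentative remainder. Since the losses could grow with dose, they could reshape the curves or leave some dogs with almost no data at the highest levels. Good impedance does not exclude this, and the exported indices cannot tell you why a row was flagged. Simply accepting every value is also unsafe, because spikes can raise the state index or muscle reading without arousal or true muscle activity.

I would therefore keep the design, alignment and averaging, but stop automatically dropping rows above 20% artifact. Save the raw EEG with time-stamped notes of any twitching, and exclude only segments showing technical interference, judged blind to dose where possible. Then report the flagged fraction at each level beside the curves, with the old filter's results overlaid, so the group can see whether it would have changed the dose response.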